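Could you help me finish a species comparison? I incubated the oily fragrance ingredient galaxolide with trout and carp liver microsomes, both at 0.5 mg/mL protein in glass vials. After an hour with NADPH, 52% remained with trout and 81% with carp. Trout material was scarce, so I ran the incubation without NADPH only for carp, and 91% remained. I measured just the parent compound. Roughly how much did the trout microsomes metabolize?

Report 52% recovered, with the fraction metabolized undetermined. Non-metabolic loss of hydrophobic compounds can differ between preparations by tens of percentage points, even in glass at equal protein. Subtracting the carp control could therefore create all the apparent trout turnover, so even a rough estimate is unsupported.

Evidence on how often this happens is thin, so test your material. Run replicate trout incubations with and without NADPH, including time-zero samples. Calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Call any difference within replicate scatter unresolved.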